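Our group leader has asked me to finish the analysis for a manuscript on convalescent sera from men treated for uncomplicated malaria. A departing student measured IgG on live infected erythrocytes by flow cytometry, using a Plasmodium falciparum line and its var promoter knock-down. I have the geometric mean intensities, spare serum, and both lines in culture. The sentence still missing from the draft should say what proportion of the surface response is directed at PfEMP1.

The spreadsheet gives me only a conservative figure, (P − K)/P, where P and K are the background-corrected parental and knock-down signals. Silencing is probably incomplete, so something like half of K could still be anti-PfEMP1 binding. That would leave our figure 10 to 20 percentage points too low.

We have no SBP1 knockout, so I should repeat the staining with lightly digested cells. I'll split stage-matched trophozoites of both lines between PBS alone and PBS containing 10 µg/mL TPCK-treated trypsin. After 15 minutes at 37 °C, I'll add inhibitor, wash, and stain with serum at 1:10. Rejecting trypsin as indiscriminate would be a mistake: RIFINs are cleaved at 1 mg/mL but are said to tolerate this hundredfold lower dose, which removes most PfEMP1 variants.

Calling the corrected signal from digested knock-down T, I'll put (P − T)/P in the manuscript, with the conservative figure beside it.

This approach has had little validation, so I want to see both digested lines settle at a similar floor. If the parent stays higher, I'll suspect incomplete digestion, a resistant variant, or differences in other antigens. I'll also acknowledge that trypsin might remove additional targets.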